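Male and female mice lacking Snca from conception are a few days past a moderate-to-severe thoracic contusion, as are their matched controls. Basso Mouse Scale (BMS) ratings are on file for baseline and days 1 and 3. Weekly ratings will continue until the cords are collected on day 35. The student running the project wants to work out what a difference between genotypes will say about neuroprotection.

Begin with what produces a step: circuits must survive, and they must be driven. BMS reflects both.

Deleting Snca alters dopamine signalling. Intact animals compensate, but contusion probably increases reliance on descending dopamine. Knockouts can therefore spare more axons yet score roughly two points lower, with normal baselines and movement time. One untreated score cannot separate structure from drive.

To separate them, change drive faster than anatomy can change. This calls for deliberately using a dopaminergic drug that bypasses release. On days 7 and 14, rate both genotypes blind, give the D1/D5 agonist SKF-81297 (1 mg/kg, intraperitoneally), and calculate:

Δ = BMS 15 minutes after injection − BMS before injection.

Weak drive predicts a temporary positive Δ confined to knockouts. General stimulation could also raise scores, so compare 10 minutes of movement on and off drug. Retesting could too, so randomize some mice to vehicle.

Support remains limited, and controls that already step may have little room to improve. Check this with similarly low-scoring controls. Establish protection separately through axon and neuron counts, analysed by sex.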